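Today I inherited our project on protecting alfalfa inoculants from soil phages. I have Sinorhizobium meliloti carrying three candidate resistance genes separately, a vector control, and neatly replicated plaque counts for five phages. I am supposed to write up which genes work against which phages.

I can't call anything weak yet, since even consistent plaque counts can conceal reduced progeny per infection. That loss compounds in broth, so I'll test every pair there in biological triplicate. I'll infect growth-matched cultures at 0.01 phage per cell, sample after hundredfold control amplification but before saturation, and titer cell-free samples on undefended bacteria. With equal inputs, protection is log10(control titer / candidate titer). The case for stronger, more repeatable effects comes from one enteric defense family, so I'll compare both assays to see whether my rhizobia behave similarly.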